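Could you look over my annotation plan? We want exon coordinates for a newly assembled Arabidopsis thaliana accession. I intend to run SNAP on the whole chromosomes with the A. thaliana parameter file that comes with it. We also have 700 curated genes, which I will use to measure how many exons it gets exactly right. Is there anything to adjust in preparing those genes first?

Your plan can go ahead as written. Preparation matters when you train SNAP yourself: in Toxoplasma gondii, with 500 to 1,000 training genes, extending the flanking DNA from 250 to 1,000 bases per side lowers exon sensitivity and specificity by up to about ten points. You are loading a ready-made model for your species, so you export no training genes and have no flanks to tune. Your 700 genes serve only as the answer key. Run the supplied model and score within those genes, counting an exon as correct when both boundaries match.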